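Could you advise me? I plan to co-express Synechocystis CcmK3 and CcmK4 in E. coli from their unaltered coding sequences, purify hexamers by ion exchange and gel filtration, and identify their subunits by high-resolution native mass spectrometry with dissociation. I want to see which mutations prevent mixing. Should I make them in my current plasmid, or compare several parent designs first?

The similar monomer masses would worry anyone using a gel, but your spectrometer will distinguish them.

Building a whole series on one construct does invite caution, because anything appended to a protein can change a mutation's apparent effect. In fission yeast, a fluorescent tag on a wall-making enzyme partly hides the defects of a division mutant.

Such distortion requires an appendage. In pull-downs of your pair, C-terminally tagged CcmK4 seems to be proteolysed and same-end tags weaken detection, which is why those assays use N-terminal His on CcmK4 and C-terminal FLAG on CcmK3.

Your coding sequences are unaltered, however, and neither purification nor detection uses a tag. There is no tag position to optimise. Make the mutations in your current plasmid, purify them alongside wild type, and dissociate the isolated hexamers to see whether both subunits are present.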